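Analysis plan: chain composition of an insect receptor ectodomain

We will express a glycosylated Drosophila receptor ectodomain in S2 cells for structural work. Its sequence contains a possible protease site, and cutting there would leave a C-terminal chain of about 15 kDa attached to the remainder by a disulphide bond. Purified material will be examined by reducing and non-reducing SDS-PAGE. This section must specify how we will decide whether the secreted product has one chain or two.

We will base the assignment on whether reduction removes the C-terminus and its predicted mass from the main species. Mobility alone can mislead: soluble truncated human α2δ-1 from HEK293-EBNA cells runs about 20 kDa lower after reduction, for an unknown reason, despite being mostly uncleaved. We will treat similar behaviour in our receptor as a possibility to check.

The construct will carry a C-terminal tag. Samples with and without DTT will be heated identically, resolved on a gel retaining 10–25 kDa products, and probed for that tag. Its persistence in the main band will indicate uncleaved protein, and its transfer to a small band will indicate cleavage.

Further aliquots will spend the night at 4 °C in PBS with or without 10 mM DTT, before desalting and linear-mode MALDI-TOF in sinapinic acid. Cleavage predicts a difference between them of about 15 kDa plus the small chain's tag and glycans. Incomplete reduction could mask this, so our first response to conflicting results will be to repeat the reduction under denaturing conditions.

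We will report a two-chain product only when both criteria are met.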